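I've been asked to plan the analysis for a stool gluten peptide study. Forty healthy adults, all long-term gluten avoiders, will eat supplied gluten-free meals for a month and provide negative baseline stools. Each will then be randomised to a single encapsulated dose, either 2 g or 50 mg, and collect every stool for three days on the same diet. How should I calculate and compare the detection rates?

There is a large dose, a small one and an assay that can't tell them apart, so I should ask whether a positive could have two sources. Intermittent excretion can make an old exposure pass for a new one. After grams of gluten, stools can go negative for days and then turn positive a week or more after ingestion, mimicking a fresh 50 mg.

That requires a recent earlier dose in the same gut. These two doses go to different people, and nobody is coming off a normal diet, so there is nothing to carry over.

I'll credit each positive to the capsule that person took. Each rate will be the number with at least one positive stool divided by the number dosed, with a binomial confidence interval, and I'll compare the arms by Fisher's exact test.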